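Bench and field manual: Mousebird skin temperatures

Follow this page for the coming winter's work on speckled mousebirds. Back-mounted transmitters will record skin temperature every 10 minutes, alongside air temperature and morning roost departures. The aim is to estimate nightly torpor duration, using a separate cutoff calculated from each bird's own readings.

1. Plot each trace with air temperature and departures first. Some wild female little brown bats at a cool site stay cold so long that their cutoffs sink and cold hours score as normal. If mousebirds do likewise, torpor will be undercounted.
2. Mark the mode, pre-departure reading and 80th percentile, because any of them could be cold.
3. Calculate cutoffs only from values on the bird's warm plateau, since these represent normal temperature. Flag birds without one.
4. Report daily minimum skin temperature too, because it needs no cutoff.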